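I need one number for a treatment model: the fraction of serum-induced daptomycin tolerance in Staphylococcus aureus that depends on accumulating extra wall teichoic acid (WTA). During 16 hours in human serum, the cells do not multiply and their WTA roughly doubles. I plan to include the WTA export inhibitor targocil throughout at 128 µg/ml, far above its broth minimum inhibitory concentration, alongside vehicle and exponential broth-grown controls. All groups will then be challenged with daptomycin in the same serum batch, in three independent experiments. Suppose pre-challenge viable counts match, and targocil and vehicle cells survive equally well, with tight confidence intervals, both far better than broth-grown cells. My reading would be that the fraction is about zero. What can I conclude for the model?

To get from equal survival to a fraction of zero, you need serum to have induced tolerance, the comparison to be fair and precise, and the targocil-treated cells to have lacked the extra WTA. Your broth-grown controls support the first. Matching viable counts, a shared serum batch and tight intervals support the second, making it unlikely that prior killing or noise hid an effect. The third rests only on targocil being an export inhibitor used far above its broth MIC.

That MIC describes growth inhibition in broth, whereas you need WTA accumulation blocked for 16 hours in serum. Targocil is hydrophobic, so serum protein binding or limited solubility could leave the free concentration far below 128 µg/ml. The large nominal excess might be enough, but nothing you describe shows that it is. Your viable counts cannot tell you either, because the cells do not multiply in serum anyway, and you would expect the same counts whether the drug was fully active or inert.

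There are therefore two quite different explanations for your result. Targocil may have prevented the doubling and the cells become tolerant regardless, or WTA may have doubled in both groups, in which case you would see equal survival even if all the tolerance depended on it. A partial block could also leave enough WTA for full protection. More replicates or a higher dose would not distinguish these possibilities, but measuring the WTA would.

Even with a confirmed block, the fraction would carry an assumption that targocil does not itself protect the cells. Stalling export can reduce autolysis and alter the envelope, which might offset lost protection, although a near-exact cancellation would be something of a coincidence.

For now, you can conclude only that adding targocil did not reduce tolerance under these conditions, so leave the fraction undetermined in the model. Run the experiment with one addition: measure wall-bound WTA per cell at the start and after 16 hours in both serum groups. If targocil holds it near the starting level while vehicle cells double theirs, equal survival supports a value near zero, bounded by your confidence interval and subject to that assumption. If WTA still rises substantially, this experiment cannot supply your number.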